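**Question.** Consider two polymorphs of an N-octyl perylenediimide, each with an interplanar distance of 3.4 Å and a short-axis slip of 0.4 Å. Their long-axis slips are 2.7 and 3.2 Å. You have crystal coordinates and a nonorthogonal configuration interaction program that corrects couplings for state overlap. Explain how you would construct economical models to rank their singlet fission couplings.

**Model answer.** Overlap between the initial and final states might seem troublesome, but the program accounts for it.

Economy invites pruning, however, and the quantity sought belongs to a pair. A substituent that contributes little to its own chromophore can still perturb the one next door, so its importance depends on where it lies.

Orbital nodes at the imide nitrogens make the octyl groups look dispensable. Yet both packings place chain hydrogens over the adjacent π system, which probably explains why chains can shift such couplings up to roughly twofold. One polymorph's value may rise while the other's falls, so hydrogen or methyl models could reverse the ranking.

I would therefore retain at least N-ethyl, and more if the intact dimers show contacts further along the chain. The retained atoms must reproduce the crystal's contacts, with the cores left in place. For each polymorph, I would calculate the coupling with both the cap and full octyl at an affordable level, adding carbons until they agree. Any difference between polymorphs comparable to the leftover discrepancy should be reported as unresolved.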